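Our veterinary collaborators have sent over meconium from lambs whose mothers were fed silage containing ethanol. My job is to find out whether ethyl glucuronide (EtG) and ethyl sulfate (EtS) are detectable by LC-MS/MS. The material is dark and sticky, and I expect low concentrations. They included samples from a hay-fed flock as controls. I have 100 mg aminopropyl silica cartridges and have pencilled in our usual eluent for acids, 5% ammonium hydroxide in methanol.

That dark, sticky matrix will put much more than my analytes onto the sorbent. In human meconium, ammonia in methanol carries interferences straight into the eluate, and I cannot afford that at trace levels. Swapping the methanol for acetonitrile should free EtS while holding back both EtG and the unwanted material.

I will extract 200 mg, with deuterated standards, in 0.5 mL methanol plus 1 mL acetonitrile. The supernatant goes onto a conditioned cartridge, which I rinse with methanol and dry. Then I need four fresh 1 mL portions, in this order.

1. Ammonium hydroxide (25% stock)/acetonitrile at 5:95 gives my EtS fraction.
2. Methanol with 1% formic acid carries off impurities while EtG stays put.
3. Plain methanol rinses the bed, which I dry for 3 minutes.
4. Methanol with 3% formic acid gives my EtG fraction, which I evaporate separately.

Transfer to sheep is my assumption. I will trace both markers through all fractions of spiked control meconium, ease the acid wash if it takes EtG, and calibrate in matrix.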